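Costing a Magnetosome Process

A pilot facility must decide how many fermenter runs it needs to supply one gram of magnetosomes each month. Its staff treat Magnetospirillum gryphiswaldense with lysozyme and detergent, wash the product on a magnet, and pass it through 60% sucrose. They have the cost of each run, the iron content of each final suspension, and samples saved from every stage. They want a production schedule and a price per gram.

Both answers depend on how much of that iron belongs to released particles. Unbroken cells are magnetic and can pass through the entire purification. Only about 25–45% of their iron may be magnetite, and even that is still trapped inside them. At 90% lysis, the assay can overstate the product by roughly 25–45%, so the facility would schedule too few runs and charge too little.

Before costing, count cells in the samples taken before and after lysis, using a permeant DNA stain. Their ratio, adjusted for volume, is the unlysed fraction u. Then calculate:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Let k, the recovery of cells relative to free particles, span 0 to 1, and let f, magnetite's share of cellular iron, span 0.25 to 0.45. The required runs and the cost per gram rise by this same factor.

This range is an unvalidated estimate. For a firm price, search many low-magnification electron microscopy fields, disrupt and purify again if cells remain, and budget from the new iron reading.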